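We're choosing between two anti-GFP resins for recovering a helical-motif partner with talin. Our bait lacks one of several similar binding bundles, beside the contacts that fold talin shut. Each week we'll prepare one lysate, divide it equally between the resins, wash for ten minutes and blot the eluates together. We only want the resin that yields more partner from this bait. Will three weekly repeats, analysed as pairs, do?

Transfection will vary from week to week, but splitting each lysate gives both resins the same material.

Your bait does raise a subtler thought, because removing part of a self-restraining molecule can free the rest. A talin deletion can recover more partner than wild-type, probably by exposing other sites. That misleads people who read the difference between constructs as the contribution of the missing domain. You make no such comparison. However exposed your bait's sites are, both resins receive that same bait, and it is the one you intend to use.

Go ahead with three paired repeats, keeping the blot signals within their linear range. Calculate the ratio of partner yields within each week, and choose the resin that consistently wins. If neither does, buy the cheaper.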